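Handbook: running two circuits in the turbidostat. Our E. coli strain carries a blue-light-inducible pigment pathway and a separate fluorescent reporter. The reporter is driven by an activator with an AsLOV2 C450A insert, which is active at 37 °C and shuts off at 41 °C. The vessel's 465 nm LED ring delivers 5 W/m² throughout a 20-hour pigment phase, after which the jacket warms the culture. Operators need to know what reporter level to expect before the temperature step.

The usual plan treats the two inputs as independent because C450A cannot form the flavin adduct, but hours of blue light can switch the domain anyway. Expect the reporter to be low before heating begins.

1. Multiply irradiance by seconds of exposure, because duration matters even with modest LEDs. Here, 5 × 72,000 gives 360 kJ/m². About 350 kJ/m² can suffice, and the threshold is unknown.
2. Move the temperature test to a vessel kept dark throughout, since an activator already switched off will hide its heat response.
3. Compare 37 °C dark, 37 °C lit and 41 °C dark vessels, because evidence from shaken cultures may not transfer exactly. Probe the liquid to exclude LED heating.
4. Include an insert-free activator to reveal nonspecific effects and an activator-free strain to define background.
5. Divide fluorescence by density, then divide the 37 °C dark value by each treated value. Plan for roughly tenfold or greater repression by light, an estimate borrowed from the heat response.
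6. Test shorter pigment phases before combining the circuits, since no safe duration is established.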